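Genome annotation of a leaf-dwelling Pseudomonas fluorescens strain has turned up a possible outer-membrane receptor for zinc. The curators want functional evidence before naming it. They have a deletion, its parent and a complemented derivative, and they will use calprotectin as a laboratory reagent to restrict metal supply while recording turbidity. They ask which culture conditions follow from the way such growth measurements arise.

Supply 25 µM manganese throughout the principal dose series, and leave zinc out. The reasoning runs as follows.

Turbidity is governed largely by whichever nutrient runs short first. A zinc receptor can improve growth only while that nutrient is zinc. Because calprotectin also removes manganese, a medium poor in both can hold parent and deletion at the same low density.

It follows that every other metal should be sufficient. Give Chelex-treated RPMI 0.1 mM CaCl₂, 1 mM MgSO₄ and 10 µM FeSO₄. Since one heterodimer binds one manganese ion, the MnCl₂ addition must satisfy

final manganese (µM) > highest calprotectin dose (µg/mL) / 24.

For a range of 0–400 µg/mL, the threshold is near 17 µM, which 25 µM clears.

Tight binding also depends on calcium. One part protein in 20 mM Tris (pH 7.5), 100 mM NaCl, 10 mM β-mercaptoethanol and 3 mM CaCl₂, mixed with four parts medium, provides about 0.7 mM. Inocula bring metals along, so pass overnight cultures through unsupplemented Chelex-treated RPMI at 1:20 for an hour before seeding at 1:50.

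Strains may differ even without the protein. After inspecting the raw curves, therefore, calculate at 10–12 hours

relative growth = growth with calprotectin / growth without it,

matching strain and medium. An IC50 is meaningful only if its fit converges. Minimal zinc is warranted only when a strain fails to grow with manganese and no calprotectin.

The argument predicts a deficit with manganese alone that zinc erases. Test it against parallel series with no supplement of either metal, 25 µM zinc, and both together. Zinc also saturates the manganese site, so rescue alone is ambiguous. Seek confirmation with 10–25 µM TPEN in rich medium, including zinc rescue and complementation.

Direct evidence covers one mutant of one species, and other laboratories' findings are inconsistent. Try out doses, reading times and manganese tolerance beforehand. By construction, these conditions cannot measure manganese uptake or calprotectin's full potency.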